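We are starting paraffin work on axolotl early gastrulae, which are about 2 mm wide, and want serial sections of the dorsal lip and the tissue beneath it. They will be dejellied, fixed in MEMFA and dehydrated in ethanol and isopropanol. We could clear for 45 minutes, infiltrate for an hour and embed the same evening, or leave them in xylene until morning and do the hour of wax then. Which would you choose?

The choice turns on how fast a solvent can work its way through a body crammed with stored material. Such bodies may need far longer than loose tissue of equal width, and a bath that ends too soon leaves a core of the earlier liquid to interfere with everything afterwards.

Axolotl gastrulae are loaded with yolk. If it holds alcohol through a 45-minute clearing, the wax won't support it, and you could lose the cells beneath the lip. That is the suggested, but untested, explanation for an observation in Xenopus, whose yolky early embryos are reported to cut better after overnight xylene, despite the standard warning that it embrittles tissue.

I favour your second option, but for axolotl this is a suspicion that needs checking. Take one batch of spare embryos through 24 hours of 70% ethanol, an hour of absolute ethanol and an hour of isopropanol. Clear half for 45 minutes and half for 12–16 hours in pure xylene. Give both one hour of paraffin at 65°C, cut at 8–10 μm, and compare the fraction of intact sections per embryo. If the benefit carries over, the overnight group should keep more of its yolk, and you should use that schedule for the real series.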